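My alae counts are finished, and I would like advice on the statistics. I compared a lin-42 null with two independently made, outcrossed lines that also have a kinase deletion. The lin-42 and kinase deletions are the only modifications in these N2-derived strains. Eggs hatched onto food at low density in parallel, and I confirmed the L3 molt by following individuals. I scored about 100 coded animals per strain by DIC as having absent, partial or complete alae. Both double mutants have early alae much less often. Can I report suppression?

Compare each double mutant directly with the lin-42 single mutant using Fisher's exact test. Make one two-by-two table for any alae versus none, and another for complete alae versus everything else. Report the counts in all three categories and give confidence intervals for both fractions. With about 100 animals, a fraction near one half is known to roughly ten percentage points either way.

Apparent suppression needs a further control when a strain carries an integrated multicopy reporter. In lin-42 nulls, scm::gfp or mlt-10::gfp can remove most early alae unaided, whereas the elt-5 mCherry marker has little effect, so each reporter has to be tested against the unmarked mutant. Your strains contain only the deletions, and you viewed the cuticle by DIC. There is no reporter to account for and no additional strain to build.

You have also matched feeding and verified the stage, and two independent lines agree. If the tests support the difference, go ahead and report that loss of the kinase suppresses precocious alae in this lin-42 null.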